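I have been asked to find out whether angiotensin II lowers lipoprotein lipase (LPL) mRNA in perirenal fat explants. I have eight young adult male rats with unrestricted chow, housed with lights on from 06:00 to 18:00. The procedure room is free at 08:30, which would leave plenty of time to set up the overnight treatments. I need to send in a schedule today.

My rats will be fed, but that isn't enough. The inhibitory signal appears to need phospholipase C β4, which is abundant in this fat from about the middle of the light phase until lights-off. Fat taken at lights-on or mid-dark can fail to respond, even after a night in culture. The 08:30 slot is only 2.5 hours after lights-on, untested and close to an unresponsive time, so I couldn't trust a negative. I'll book 12:00, six hours after lights-on, and leave chow available until euthanasia. The evidence is thin, so I'll pilot 06:00 against noon.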